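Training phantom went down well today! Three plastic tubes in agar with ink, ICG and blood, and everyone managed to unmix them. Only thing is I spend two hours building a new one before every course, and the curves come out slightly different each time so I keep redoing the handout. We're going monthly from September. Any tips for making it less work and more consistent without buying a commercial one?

I'd build one permanent holder and drop the agar. Drill three pairs of holes in a plastic food box, pull the tubes taut at the same depth, about 5 to 10 mm apart to suit your field of view, and seal them with aquarium silicone. Add Luer fittings and a guide for the probe. On the day, fill the box with water left standing overnight and inject the samples, which should take about 15 minutes.

Fixed geometry will help, but the changing curves probably come mostly from the ICG and blood. ICG's spectrum depends on concentration, solvent and age, so make one stock at about 1 mM in DMSO and freeze single use aliquots in the dark. Dilute to your usual concentration that morning, always in the same medium. PBS with 1 percent albumin works well, steadying the peak near 800 nm. For ink, keep one bottle and one recorded dilution, and shake it before use.

If your tubes are PTFE, aqueous ICG can stick to the wall and redshift its curve. Albumin may help, but check before sealing them in: if ICG forms a ring while equally absorbing ink looks filled, try another plastic.

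Blood changes with oxygenation and storage. Use fresh anticoagulated blood from the same source, and roll a small volume with plenty of air for 10 to 15 minutes so it's reliably oxygenated. Mix and load it just before scanning, since the cells settle. Afterwards, flush everything promptly, disinfect the blood line and store the box dry. Keep each tube for the same absorber, because ink and ICG both stain, and replace any that still shows dye signal when filled with water.

If you want trainees to hold the probe against something solid, cast the tubes in gel wax or PVC plastisol, with a little titanium dioxide for scattering. Either lasts for months or longer, but they're poured hot, so use PTFE tubing. For ICG, cast a channel around a rod and thread a replaceable tube through with ultrasound gel.

For the handout, save a scanner preset, normalize each curve to its maximum and label the figure as an example. Ask people to find the features that always hold: ink slopes gently down, ICG peaks near 800 nm and oxygenated blood rises toward 900 nm. Leave an empty plot for their own curves, and small differences become something to discuss.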